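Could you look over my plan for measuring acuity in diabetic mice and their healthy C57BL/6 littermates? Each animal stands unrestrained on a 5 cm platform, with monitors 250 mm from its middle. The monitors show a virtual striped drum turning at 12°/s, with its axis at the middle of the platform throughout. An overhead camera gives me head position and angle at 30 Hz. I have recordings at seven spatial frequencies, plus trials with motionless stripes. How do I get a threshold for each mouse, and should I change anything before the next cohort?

A hasty analysis would count every head movement that matches the drum as seeing, although mice sometimes move that way by accident. Your motionless trials take care of that, and the standard analysis will serve.

Some rigs have a further problem. When a virtual drum is quickly recentered on the head, stripes swell on one side, which can startle the mouse like an approaching object. Its jerk shifts the drum again, and the cycle repeats. Those rigs need deliberately slowed recentering, tuned on live animals. Your drum's axis stays at the middle of the platform, so nothing the mouse does can shift it. There is no loop to break, and you can proceed as usual.

1. Calculate angular head velocity from successive head angles, unwrapping the angles first and excluding frames where tracking failed.
2. For each mouse and spatial frequency, find the fraction of valid frames in which head velocity lies within 9°/s of the stimulus. That means 3 to 21°/s in the drum's direction.
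3. Score that mouse's motionless trials against the same stimulus velocity trace, and subtract this chance fraction.
4. Fit a logistic function to the falling side of the corrected curve. The frequency at half its maximum is that animal's acuity.
5. Check that the healthy littermates peak near 0.2 cycles/degree and have thresholds near 0.4. Then compare groups, using one threshold per mouse.

With a fixed axis, the spatial frequency a mouse sees varies somewhat with where it holds its head. The fractional error is up to roughly the head's offset divided by the screen distance. For you, that is 4% at 10 mm and 10% at the platform's edge. Use your position records to confirm that the groups had similar offsets, and run the next cohort with the same settings.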